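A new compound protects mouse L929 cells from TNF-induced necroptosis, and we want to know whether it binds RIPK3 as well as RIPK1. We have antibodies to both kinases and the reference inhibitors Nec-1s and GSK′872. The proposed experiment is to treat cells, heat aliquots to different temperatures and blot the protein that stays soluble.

Band intensity tracks protein that escapes heat aggregation, so binding becomes visible only if it changes that aggregation. GSK′872 binds and inhibits purified RIPK3, yet leaves the endogenous protein's curve overlapping with vehicle. An unchanged curve therefore fits both bound and unbound RIPK3, and this experiment lacks a RIPK3 positive control.

It follows that the decision belongs where the reference responds. Using recombinant mouse RIPK3 kinase domain, measure kinase inhibition and the dye-based melting shift, ΔTm = Tm(compound) − Tm(vehicle). If GSK′872 registers in both assays and your compound in neither, kinase-domain binding is unlikely.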